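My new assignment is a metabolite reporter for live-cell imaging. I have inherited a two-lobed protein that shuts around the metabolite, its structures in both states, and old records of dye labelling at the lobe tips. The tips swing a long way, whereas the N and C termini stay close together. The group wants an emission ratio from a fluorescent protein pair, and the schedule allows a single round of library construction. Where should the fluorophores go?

Most people would start at the tips, since they move furthest and have already carried labels. But a fluorescent protein is a folded domain of about 27 kDa, and inserting two could stop my protein folding or shutting. The dye records cannot settle that.

Distance is also only part of the signal. In E = 1/[1 + (r/R0)^6], R0^6 is proportional to the orientation factor κ², which runs from 0 to 4. Closely tethered fluorophores could therefore report binding just by turning. That mechanism is plausible but unproven, and termini are a first choice with no guarantee.

I will leave the binding protein whole and attach a fluorophore cassette to each end. Circular permutation changes the angle at which each fluorophore is held, so I will test every native and permuted donor against every such acceptor. A hit must show reproducible, opposing changes in its two emission peaks when ligand is added, however the ratio moves. Then I will vary each linker over three, five and seven residues, verify FRET by donor lifetime, test competitors, and calibrate in cells.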